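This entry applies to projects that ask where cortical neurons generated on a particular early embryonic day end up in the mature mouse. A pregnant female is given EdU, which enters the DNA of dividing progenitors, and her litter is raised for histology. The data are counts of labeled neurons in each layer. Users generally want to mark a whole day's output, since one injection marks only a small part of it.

Repeated maternal EdU injections can cost you the litter before they close every labeling gap, and tolerance appears to change from one embryonic day to the next.

1. Use ICR mothers and bring transgenes through the father, because the pups need robust maternal care.
2. Assign each dam one 24-hour window to limit her exposure.
3. For E11.5–E12.5, inject 15 mg/kg intraperitoneally four times, six hours apart. Four-hour spacing looks more thorough, but expect almost no pups to survive it.
4. For E10.5–E11.5, six such injections four hours apart are workable. Breed extra litters, since about two pups in five may die.
5. Record stillbirths and abandonment in pilot litters, because these schedules are supported for only one strain and dose, and four-injection survival is unquantified.
6. If losses are heavy, inject fewer times at longer intervals. Merely shrinking each dose is untested, since handling stress may contribute.
7. Once pups survive, compare newborn subplate labeling with a single-injection control to confirm the gain. Four injections should give about five times the density.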